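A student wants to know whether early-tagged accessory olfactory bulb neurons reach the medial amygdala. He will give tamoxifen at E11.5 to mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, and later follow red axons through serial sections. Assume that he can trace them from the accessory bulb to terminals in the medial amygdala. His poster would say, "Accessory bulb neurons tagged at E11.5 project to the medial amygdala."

1. When does this reporter mislead?

It misleads when missing label is read as missing recombination. It barely reveals tagged mitral axons, so a mixed early population looks purely accessory. Testing whether mitral cells are spared takes a reporter that displays them.

2. Does his claim depend on anything being absent?

No. It rests on axons he can follow, and holds whichever other cells were tagged.

3. Does he need another cross?

No. He should trace with this reporter alone and keep the sentence as written.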